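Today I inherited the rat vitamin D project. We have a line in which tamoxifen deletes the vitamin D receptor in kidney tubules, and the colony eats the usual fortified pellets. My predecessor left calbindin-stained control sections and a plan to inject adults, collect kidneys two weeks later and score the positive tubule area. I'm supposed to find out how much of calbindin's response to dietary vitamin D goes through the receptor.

A quick answer could understate dependence, because calbindin induced before deletion might linger and pass for receptor-independent expression. I'll withhold vitamin D until staining is low, give both genotypes tamoxifen, verify deletion, and only then restore the vitamin, leaving some of each depleted. With induction defined as refed minus depleted signal, dependence is 1 − (knockout induction / control induction). I have no established timing for rats, so I'll first confirm that withdrawal lowers calbindin and refeeding restores it in controls, monitoring calcium and health throughout.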